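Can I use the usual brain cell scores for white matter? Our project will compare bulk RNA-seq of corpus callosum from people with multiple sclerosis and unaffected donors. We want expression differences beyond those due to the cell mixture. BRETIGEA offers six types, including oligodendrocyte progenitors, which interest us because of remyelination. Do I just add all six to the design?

Test the markers in your samples first, because the software returns a score even when they share little signal. That happens for progenitors (OPCs) in aged human prefrontal and temporal cortex, where their markers correlate at about 0.1, versus 0.4–0.8 for other types. This does not settle how they behave in white matter or demyelinating disease, so don't discard them automatically either.

Take the 100 highest-ranked markers per type and find their median pairwise Pearson correlation across samples. Get a baseline from random genes of similar expression. Next, randomly pick 25 of each type's best 250 markers, estimate composition, and do this 100 times. Correlate the resulting estimates between picks.

You are looking for OPC marker agreement of roughly 0.4 or more, comfortably above baseline, with estimates as repeatable as those of the other types. Passing shows consistency without proving accuracy, and failing won't tell you what went wrong.

If all six sets hold up, use all six. If OPCs fail, drop that covariate and report that their abundance is unmodelled.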